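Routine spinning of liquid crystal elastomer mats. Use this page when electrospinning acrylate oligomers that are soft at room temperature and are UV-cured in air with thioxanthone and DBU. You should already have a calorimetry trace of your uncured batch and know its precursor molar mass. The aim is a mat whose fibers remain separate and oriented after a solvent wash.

1. Read the clearing point from your trace, and stay below it to protect liquid crystal order.
2. Within that limit, heat the drum surface to about 50 °C with the infrared lamp, keeping the chamber near 26 °C. This is the key choice. A cool drum seems protective, but only crosslinking sets these fibers, and quicker gelation apparently more than repays the added flow.
3. Use short diacrylates branched with tetrathiol, at under 0.25 mole per mole of diacrylate, because long linear chains dilute the reactive ends.
4. Add 8–16% thioxanthone and 12–20% DBU by oligomer mass, since oxygen hinders curing.
5. Spin from chloroform at about 0.3 g/mL and collect at 8 m/s under 0.4 W/cm² of 365 nm light, so fibers cure as they arrive.
6. Repeat without heat, because the benefit rests on limited evidence and may vary with chemistry.
7. Wash in dichloromethane, then use both electron and polarized microscopy, as well-shaped fibers can still be unaligned. If either check fails, investigate slow curing before trying cooling.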